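It is easy to read a Nanopore protocol's recommended DNA mass as a reason to pipette more extract. In rapid library preparation, that can give a poorer library. Qiagen EZ1 elution buffer comes along with the DNA and reportedly inhibits the reaction, possibly through its azide preservative, so users cap the volume.

The general point is that an enzyme receives everything in the tube, including things that a concentration measurement never shows.

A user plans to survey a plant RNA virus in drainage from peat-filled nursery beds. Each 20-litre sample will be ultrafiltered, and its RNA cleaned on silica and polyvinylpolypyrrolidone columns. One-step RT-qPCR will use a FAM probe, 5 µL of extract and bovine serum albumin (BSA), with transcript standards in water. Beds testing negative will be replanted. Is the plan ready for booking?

We would ask for one pilot plate first. Where the sequencing extract brings buffer, this one may bring humic matter from peat, which can pass both columns and inhibit the reaction. The standards carry none, so infested beds could be cleared for replanting. Limiting volume is less attractive here, because viral RNA may be scarce and tenfold dilution costs about 3.3 cycles.

In water concentrates, BSA alone can leave this inhibition almost untouched, while T4 gene 32 protein (gp32) can recover around five to eight cycles. Reports are mixed, and a benefit in nursery drainage is only a suspicion. Spike your target RNA into water and your darkest extracts. In triplicate, compare no additive, 400 ng/µL non-acetylated BSA, 25 ng/µL gp32, and both. Adopt the mix with the fewest failures and smallest delay, and keep a spiked well for every sample.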